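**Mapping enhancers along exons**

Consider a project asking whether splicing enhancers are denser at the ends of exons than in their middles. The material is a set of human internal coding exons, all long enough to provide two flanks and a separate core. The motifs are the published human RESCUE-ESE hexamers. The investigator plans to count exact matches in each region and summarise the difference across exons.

Divide the matches in each region by the number of hexamer windows it contains. A stretch of L nucleotides has L − 5 windows, so raw counts would favour longer regions, and dividing by L would understate density in short ones. Fix the flank width beforehand, slide along one base at a time, and count overlapping matches. For the two flanks together, add their matches and divide by their summed windows.

The choice of list needs more attention when a species' predicted motifs favour amino acids that are avoided near its own exon boundaries, as the zebrafish RESCUE-ESE hexamers do. Such a list might understate or reverse enrichment at exon ends, and it calls for a parallel scan with a common set.

This project applies the human list to human exons. That list is already known to agree with human boundary trends, and no second species enters the comparison. Run the scan as planned, subtract core density from flank density for each exon, and report the average difference with its confidence interval.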